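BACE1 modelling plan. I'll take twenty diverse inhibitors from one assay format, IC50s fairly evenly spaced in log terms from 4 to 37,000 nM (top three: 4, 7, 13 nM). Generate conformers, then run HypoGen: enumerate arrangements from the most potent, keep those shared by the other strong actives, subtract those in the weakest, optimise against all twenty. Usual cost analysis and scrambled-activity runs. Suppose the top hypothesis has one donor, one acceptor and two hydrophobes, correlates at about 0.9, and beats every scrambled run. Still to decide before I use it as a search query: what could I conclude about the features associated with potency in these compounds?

I have about four log units across twenty compounds, so neighbours differ roughly 1.6-fold. Does either selection stage run short? With the usual threefold uncertainty, strong actives extend to about 36 nM, giving me roughly five. The default inactive cutoff, 3.5 logs above the best, is about 13,000 nM, giving me roughly three. Both stages have compounds to work with.

Could one compound dictate the result? The most potent ones seed the candidates, but my top three lie within about threefold, and features must be shared with other actives and then scored against all twenty. With even spacing, an extreme compound supplies only about a seventh of the activity variance, and omitting it would typically lower the correlation by a few hundredths. Beating the scrambled runs also makes chance fitting unlikely.

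Assuming the costs agree, I can conclude that matching this spatial arrangement of one donor, one acceptor and two hydrophobes is associated with higher potency in these compounds, and it is a reasonable search query. It doesn't prove that each feature is essential or contacts BACE1, and 0.9 describes the training fit, so accuracy on new chemistry remains to be measured.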